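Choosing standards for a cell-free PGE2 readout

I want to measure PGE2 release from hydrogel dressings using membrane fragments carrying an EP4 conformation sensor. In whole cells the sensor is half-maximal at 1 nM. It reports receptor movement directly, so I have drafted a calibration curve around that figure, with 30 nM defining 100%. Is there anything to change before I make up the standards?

Extend them to 1 µM, in eight half-log steps starting at 0.3 nM. Fragmenting cells often weakens ligand binding at prostanoid receptors, and a direct sensor reports that loss even if the buffer stays the same. Budget for a midpoint 10 to 30 times higher, around 10 to 30 nM. Your “100%” standard could then be only half-saturating.

Not every lab sees this, so compare fragments and whole cells side by side. Check that each curve levels off, then calibrate your samples against the fragment curve.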